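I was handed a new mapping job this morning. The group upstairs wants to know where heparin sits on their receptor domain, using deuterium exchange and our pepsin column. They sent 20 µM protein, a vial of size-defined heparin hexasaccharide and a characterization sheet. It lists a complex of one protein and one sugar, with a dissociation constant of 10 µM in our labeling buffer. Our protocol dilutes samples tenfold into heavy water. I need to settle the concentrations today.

I should use ordinary ligand excess and aim for about 95% occupancy during labeling.

I would decide otherwise for unfractionated heparin. Several proteins can crowd onto one long chain, and even equimolar amounts can then protect the whole protein and destroy coverage. For that material I would titrate from five proteins per chain and look for local protection within 30 seconds. Labs have had uneven results with that strategy, so anyone using it should check it with deuterium first.

This vial holds a hexasaccharide that takes one protein, so the cause of the trouble is absent. Rationing it would leave nearly all my protein free and give me little to measure. My plan is therefore the conventional one.

1. I will calculate for the diluted reaction, where protein is 2 µM. For a bound fraction f, total ligand equals Kd × f / (1 − f) + f × protein concentration. At 0.95, that is 190 + 1.9 µM, which I will round up to 200 µM.
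2. I will equilibrate the 20 µM protein with 2 mM sugar so that the tenfold dilution reaches that target. The free control gets matching buffer, and I will check the pH of both.
3. I will establish peptide coverage, then label both states in triplicate for 15 seconds, 1 minute, 10 minutes and 1 hour, keeping quench and digestion identical.
4. I will inspect peptide recovery and isotope envelopes, as I do for any ligand, before calculating uptake differences.
5. I will place reproducibly protected peptides on the structure. A positive patch would support direct contact, whereas protection in a neutral or flexible stretch could mean induced folding.

My report will describe the site as a candidate and suggest basic residues for the group to mutate as confirmation.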